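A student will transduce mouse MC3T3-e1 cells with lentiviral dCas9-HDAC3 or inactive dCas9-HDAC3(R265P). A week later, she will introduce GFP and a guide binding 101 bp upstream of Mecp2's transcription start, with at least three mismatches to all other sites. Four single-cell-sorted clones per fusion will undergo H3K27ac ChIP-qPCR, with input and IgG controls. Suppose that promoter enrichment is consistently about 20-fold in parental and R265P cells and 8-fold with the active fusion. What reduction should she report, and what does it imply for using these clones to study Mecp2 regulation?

The most useful comparison is between the active fusion and R265P, since both place a bulky protein at the same site and both have been through transduction and cloning. Enrichment falls from 20-fold to 8-fold, leaving 40% of the control signal. The agreement between R265P and parental cells argues that dCas9 occupancy and cell handling do not themselves lower the mark, and consistency across four clones makes an integration or clonal accident unlikely.

You might worry that Cas9 will tolerate mismatches and carry HDAC3 to other sites. Some such binding is possible, because binding is less stringent than cutting. To explain this result, though, it would have to persist at a site with at least three mismatches, alter a regulator of Mecp2, and indirectly remove more than half the signal at the very promoter that the guide matches perfectly. Direct local action is much likelier, and deacetylation elsewhere would not invalidate the measurement at Mecp2.

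Extra HDAC3 activity could also lower acetylation independently of the guide. That would require a large untargeted effect in cells that already contain endogenous HDAC3, so I would consider it a less likely explanation. Assaying an unrelated active promoter in the same ChIP material would be an easy check.

She should report an approximately 60% reduction in H3K27ac enrichment at the Mecp2 promoter, or a 2.5-fold decrease, relative to both controls and dependent on a functional HDAC3 fusion. The clones are suitable for studying how reduced promoter acetylation affects Mecp2 regulation, with the R265P clones as matched controls. The ChIP result does not itself show that transcription has fallen, or by how much, so measuring Mecp2 RNA and protein is the next step.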